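When recovery depends on a property that varies within a sample, the recovered material misrepresents the whole. A labelled, partly digested membrane complex, for instance, can shed a fragment during gradient centrifugation, possibly because of detergent. Anyone analysing the main peak alone credits too much of the label to the remaining regions.

Bead cleanup of single-stranded DNA distorts by length. At about 40% isopropanol, most strands under 40 nucleotides never bind and are pipetted away. An evenly mixed input comes out dominated by long strands.

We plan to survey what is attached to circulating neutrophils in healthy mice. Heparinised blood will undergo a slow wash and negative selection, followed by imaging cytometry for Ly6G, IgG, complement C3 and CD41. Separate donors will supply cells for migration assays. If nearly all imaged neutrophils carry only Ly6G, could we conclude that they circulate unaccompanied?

The property being surveyed, attachment, could itself decide what survives preparation.

| Separation | Underrepresented | False inference |
|---|---|---|
| Gradient | Detached fragment | It binds little ligand |
| DNA beads | Short strands | Few were present |
| Negative selection | Probably platelet-bound neutrophils | Complexes are rare |

The conclusion would be unsafe. Mouse neutrophils frequently carry platelets, which CD41 detects, and this reduces recovery, probably through removal of the complexes.

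For the survey, measure CD41 among Ly6G-positive cells in unselected blood from untreated mice, and compare it with the product. For the migration donors, where yield matters, platelet depletion before bleeding may give two to three times as many cells, though that estimate is loose. Pilot approved anti-GPIbα treatment at about 2 µg/g intravenously, several hours ahead, checking for over 90% depletion and no activation. Keep the survey donors undepleted.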